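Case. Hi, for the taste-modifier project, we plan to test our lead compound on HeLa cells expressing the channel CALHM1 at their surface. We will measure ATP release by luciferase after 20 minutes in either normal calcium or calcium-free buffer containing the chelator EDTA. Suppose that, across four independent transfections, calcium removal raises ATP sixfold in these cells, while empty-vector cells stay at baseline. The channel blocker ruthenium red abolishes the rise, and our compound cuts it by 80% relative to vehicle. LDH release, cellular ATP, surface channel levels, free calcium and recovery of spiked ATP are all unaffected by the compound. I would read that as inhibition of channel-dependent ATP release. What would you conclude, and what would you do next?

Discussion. An 80% drop in signal could arise without any effect on release, so I want to see whether another explanation survives. The compound might inhibit luciferase or speed ATP breakdown, but spiked ATP is recovered normally. It might drain the cells of ATP or damage them, but cellular ATP and LDH release are unchanged. It could remove channels from the membrane or weaken the stimulus by introducing calcium, yet surface levels and free calcium are unchanged too.

Could the release itself be unrelated to CALHM1? Calcium removal can open connexin hemichannels and loosen cells, but empty-vector cells get the same treatment and stay at baseline. Ruthenium red is not selective, so I would not rely on it alone. Together with the requirement for CALHM1 expression across four transfections, though, it makes a convincing case.

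EDTA also binds magnesium, which luciferase needs. That would tend to suppress light output, however, whereas the signal rises sixfold, and compound and vehicle share the same buffer. I cannot get a false inhibition out of that.

What remains open is how the compound works. It could block the pore, stabilize the closed state or act through a cellular regulator. All of those count as inhibition of channel-dependent ATP release, so none threatens the proposed wording. They do point toward measuring the channel's current next. I also know from taste physiology that the native channel opens on depolarization with extracellular calcium present, so a voltage stimulus would bring the test closer to the project's purpose.

I would therefore conclude, with good confidence, that the compound inhibits CALHM1-dependent ATP release evoked by calcium removal, and I would add no further controls to this assay. My next experiment would be whole-cell voltage clamp of the same cells in normal calcium, applying a concentration series of the compound during depolarizing steps. That will show whether it suppresses the channel's current, and how potently.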